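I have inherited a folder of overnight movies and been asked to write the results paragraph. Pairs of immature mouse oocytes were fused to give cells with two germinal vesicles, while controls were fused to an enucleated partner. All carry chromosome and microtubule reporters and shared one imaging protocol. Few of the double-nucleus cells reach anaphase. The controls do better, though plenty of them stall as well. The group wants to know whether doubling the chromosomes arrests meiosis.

Equal exposure does not guarantee equal harm. A cell with two nuclei might be stopped by imaging that a control can survive, and the gap would then return in every movie. Light damage to the extra labeled chromatin is conceivable, but untested.

Those stalled controls bother me, so I will compare them with our incubator records. Even a normal rate would leave the question open, though. What I really need is both kinds of fused cell left unfilmed.

I will ask for each new batch to be halved between microscope and incubator, with reporters, fusion, medium and timing unchanged. We will count polar bodies at one time point and verify segregation by spreads. I will take control minus double-nucleus proportions in each setting, then subtract the incubator gap from the microscope gap. The standard error is roughly √[Σ p(1−p)/n], using each of the four groups' proportion dividing, p, and size, n.

Whatever gap survives in the incubator belongs to the manipulation. For today, my paragraph will say that fewer cells reached anaphase during filming and that they may be more sensitive to it.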